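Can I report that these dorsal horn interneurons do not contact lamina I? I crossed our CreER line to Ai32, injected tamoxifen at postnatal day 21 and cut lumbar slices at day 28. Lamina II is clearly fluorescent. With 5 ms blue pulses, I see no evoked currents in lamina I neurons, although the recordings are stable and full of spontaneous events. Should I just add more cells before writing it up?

More cells will not help if your interneurons never fire. One week after tamoxifen, expect only small, subthreshold depolarizations, even in fluorescent cells. Allow three weeks or more: inject at day 14 and record at five weeks. The timing is known from just one driver, so record from your labelled cells under your mapping light to confirm spiking. Try 0.1, 2 and 10 Hz, because even with lifelong expression some populations falter at 2 Hz while others manage 10. Then repeat the mapping, starting at 0.1 Hz. Until then, the silence is uninterpretable.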